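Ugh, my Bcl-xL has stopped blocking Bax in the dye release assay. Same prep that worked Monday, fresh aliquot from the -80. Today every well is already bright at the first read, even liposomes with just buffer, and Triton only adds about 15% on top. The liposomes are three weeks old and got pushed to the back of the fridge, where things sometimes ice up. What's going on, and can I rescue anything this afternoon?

Your liposomes have most likely frozen and leaked. Bright buffer-only wells and a small Triton increase mean the dye is already out, so this plate says nothing against your Bcl-xL.

First, read the stock diluted in fresh, osmotically matched buffer in a new plate, with and without 0.1% Triton, at Monday's gain. If the usual window returns, blame detergent contamination or wrong buffer, or detector saturation if the gain had changed. Otherwise, you have two options:

- Pass the stock over a PD-10 or Sepharose CL-2B column in assay buffer and collect the early, cloudy fractions. This takes about half an hour. Use them if Triton gives close to your usual increase, ideally at least threefold, but treat the results as provisional because freezing also changes vesicle size.
- Make a fresh batch, which is my preference with this much leakage. Hydrate a dried film in your usual dye solution, freeze and thaw five to ten times, extrude 21 times through 100 nm, and remove free dye. Allow about two hours from a ready film, or three to four from chloroform stocks.

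Start drying lipid now while you try the column, and keep the proteins on ice. Confirm release with activated Bax before titrating Bcl-xL. Store the new batch dark, away from the back wall, and use it within a week.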